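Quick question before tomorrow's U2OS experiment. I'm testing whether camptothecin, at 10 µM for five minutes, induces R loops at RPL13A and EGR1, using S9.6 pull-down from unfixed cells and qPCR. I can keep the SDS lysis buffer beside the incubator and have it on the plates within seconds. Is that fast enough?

That speed would work against you. SDS catches topoisomerase I with the DNA still cut, and the lasting nicks are thought to let induced hybrids slip apart during purification. Vehicle plates have few such cuts, so your fold change shrinks or disappears.

Instead, aspirate the camptothecin, wash with PBS, and leave the cells in fresh 37°C medium for 15 minutes so the DNA reseals. Then lyse, keeping controls on the same clock. The interval is only a starting estimate, so include an immediately lysed treated and vehicle pair to check the benefit.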